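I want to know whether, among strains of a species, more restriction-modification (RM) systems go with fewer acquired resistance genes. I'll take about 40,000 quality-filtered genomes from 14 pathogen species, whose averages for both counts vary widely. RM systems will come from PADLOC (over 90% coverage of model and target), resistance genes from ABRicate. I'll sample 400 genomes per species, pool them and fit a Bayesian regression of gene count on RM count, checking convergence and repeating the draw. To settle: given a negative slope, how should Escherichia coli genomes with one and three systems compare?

The pooled slope responds to any covariation between the two counts, both among strains and among species averages. With no species term, the regression cannot separate these. If RM systems had no relationship with resistance genes within any species, a negative slope would still appear provided that RM-rich species tended to carry fewer resistance genes, for instance through differences in ecology or antibiotic exposure.

This would be negligible only if species averages differed little relative to the variation among strains. Here both averages vary widely, so 14 species means could dominate the slope, even concealing a positive relationship within E. coli. Taking 400 genomes each equalises the weights but retains those differences, and repeated draws will converge on the same confounded estimate.

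A negative pooled slope therefore does not establish how E. coli genomes with one and three systems compare: those with three could carry fewer, as many or more resistance genes. The comparison needs a count model fitted to E. coli alone, or one with species-specific intercepts and slopes and RM count centred within species, ideally accounting for lineage. With a log link and an E. coli slope b, the expected ratio of gene counts for three systems versus one is exp(2b).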